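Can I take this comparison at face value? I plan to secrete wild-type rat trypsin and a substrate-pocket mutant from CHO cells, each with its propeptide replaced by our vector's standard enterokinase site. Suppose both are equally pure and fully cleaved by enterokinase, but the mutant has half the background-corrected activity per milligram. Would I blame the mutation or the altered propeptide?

Attribute the difference to the mutation. Propeptide replacement can mislead when a trypsin-family zymogen made in mammalian cells loses trypsinogen's acidic segment to some other protease's site. The standard enterokinase site is itself that acidic segment, so both of your proteins have it, and plain replacement is the right design.

With purity and cleavage matched, confirm the result in independent preparations. Then report that the mutation halves specific activity on that substrate under your assay conditions.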